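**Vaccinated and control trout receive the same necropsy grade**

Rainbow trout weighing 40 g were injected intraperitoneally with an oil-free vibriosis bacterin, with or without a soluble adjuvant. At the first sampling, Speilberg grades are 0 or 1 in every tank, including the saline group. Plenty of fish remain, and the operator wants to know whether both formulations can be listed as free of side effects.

**Cause:** These grades chiefly reflect adhesions. Pigment does not count until grades 5–6, yet trout can form it with no adhesions at all, and bacterin alone can provoke it. Fluid and microscopic fibrin also go unrecorded.

**Remedy:** Steps 3 to 5 matter most.

1. Run uninjected and buffer-injected controls, since injection itself can leave pigment. To judge the adjuvant, include antigen alone and an oil-adjuvanted reference.
2. Sample twice, for instance at weeks three and ten at 15 °C. Reactions to aqueous products may fade, while pigment from oil may build.
3. Note distension in the intact fish. Open the belly away from the injection site, and log fluid and vaccine residue as different findings.
4. Keep the Speilberg grade, but add one score for pigmentation and another for adhesions (0 none, 1 single, 2 moderate, 3 extensive). Search the fat under the injection site carefully.
5. Fix that site with its fat, plus anterior kidney, spleen, liver and heart, even if they look healthy. Use hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue to show fibrin in red.
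6. Test each score across groups at each date with Kruskal–Wallis and Dunn's tests. List every finding as affected/examined.

**Checks:** Calculate K = 100 × weight (g) / fork length (cm)³ and read it beside the necropsy notes, because fluid can make a fish seem well fed. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so compare timing, location and frequency with concurrent controls. For fish already discarded, claim only minimal adhesions, state what was not assessed, and review any photographs or tissues.

**Cautions:** The evidence is thin, so confirm the time course in your own stock. Fibrin inside vessels suggests thrombosis without proving that the vaccine caused it, and the welfare cost of small spots is unknown.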